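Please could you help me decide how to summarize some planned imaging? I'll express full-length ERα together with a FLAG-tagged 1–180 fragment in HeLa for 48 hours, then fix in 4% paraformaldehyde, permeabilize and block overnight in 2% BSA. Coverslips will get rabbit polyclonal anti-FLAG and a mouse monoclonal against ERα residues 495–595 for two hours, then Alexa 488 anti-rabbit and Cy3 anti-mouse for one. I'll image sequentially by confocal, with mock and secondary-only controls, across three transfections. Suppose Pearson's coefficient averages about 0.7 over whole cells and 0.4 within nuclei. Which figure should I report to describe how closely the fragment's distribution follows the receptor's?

The first consideration is whether the channels represent separate proteins. Antibody cross-recognition could create overlap, but the monoclonal's target, residues 495–595, is absent from the fragment, and the receptor carries no FLAG. HeLa cells have essentially no endogenous ERα. Polyclonal anti-FLAG can give background, but it would have to be a sizeable fraction of the overexpressed signal and follow the receptor's pattern to matter. That is unlikely, and the mock coverslips would reveal native staining.

The choice of region matters more. Across a whole cell, two proteins that are both brighter in the nucleus correlate well even if their patterns inside it are unrelated. Restricting the analysis to nuclei removes that contrast, so a fall from 0.7 to 0.4 is unsurprising. Shared exclusion from nucleoli can still contribute to the nuclear value, while pixel noise lowers it, so it should not be read as a fraction bound.

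The within-nucleus value of about 0.4 is the better main figure for how closely the fragment follows the receptor, since that is where most receptor resides. It should be described as moderate correlation, with 0.7 reported alongside as the whole-cell value, largely reflecting shared nuclear enrichment. Both should be calculated per coexpressing cell and summarized by transfection, stating how the regions were drawn and whether nucleoli were excluded. Together they support occupancy of the same compartment with partial agreement inside it, without establishing direct binding.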